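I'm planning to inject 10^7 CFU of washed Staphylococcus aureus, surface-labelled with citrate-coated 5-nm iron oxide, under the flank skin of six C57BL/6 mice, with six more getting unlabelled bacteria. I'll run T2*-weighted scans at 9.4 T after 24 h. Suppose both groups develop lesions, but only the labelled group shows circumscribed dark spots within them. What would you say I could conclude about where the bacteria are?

Your unlabelled group deals with the main alternative sources of darkness, since bleeding, deoxygenated blood and necrosis should occur in both sets of lesions. Spots confined to the labelled group can therefore be attributed to the iron you introduced.

The remaining question is whether that iron is still with the bacteria. Phagocytes can take up shed particles or digest labelled cells and stay dark. To mislead you about location, though, they would have to carry much of the iron away from the infection, or clear the bacteria from that site. Neither is likely 24 hours after 10^7 CFU under the skin. Viable bacteria should still be abundant, and the infiltrate will be mostly neutrophils packed around them, so even ingested iron should lie in or beside the same focus. Cell division dilutes the label per bacterium, but a confined colony keeps its total iron.

You could reasonably conclude that the spots mark the main bacterial deposits within the lesions at 24 hours. They won't give you viable counts, distinguish free from ingested bacteria or exclude sparse spread, and blooming will exaggerate their size. Gram and Prussian blue stains on adjacent sections would confirm the overlap, which I would expect to be good.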